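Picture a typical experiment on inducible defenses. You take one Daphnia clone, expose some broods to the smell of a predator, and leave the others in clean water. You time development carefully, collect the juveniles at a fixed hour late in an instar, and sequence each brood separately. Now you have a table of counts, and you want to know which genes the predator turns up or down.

Your stopwatch, however, cannot tell you how soon each brood would have molted. Molt sub-stages can shape expression more strongly than the predator does, and when they fall unevenly across treatments, a direct comparison confuses the two. Replication won't fix a systematic lag.

So ask the animals. Read kkv and nvd1, which are low after a molt and high before the next. Sort broods into sub-stages using these markers and your expression clusters. Compare treatments within sub-stages where both are replicated, and include the markers' first principal component as a covariate for leftover phase differences.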